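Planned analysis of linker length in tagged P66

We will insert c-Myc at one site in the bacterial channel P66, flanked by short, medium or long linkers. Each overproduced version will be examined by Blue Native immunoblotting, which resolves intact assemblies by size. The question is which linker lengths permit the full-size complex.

Scoring one antiserum blot is the customary approach. However, in overproduced, c-Myc-tagged P66, antiserum misses one mutant's complete complex that anti-tag reveals, and anti-tag misses another mutant. Because not every insertion is affected, we cannot predict ours.

After verifying membrane delivery and solubility, we will probe identical native blots with each antibody, including expression-matched untagged wild type and a P66 deletion strain. Conductance will be measured separately. Either probe's specific full-size band will count as some assembly. We will infer impairment only when both show exclusively smaller forms and wild type assembles fully.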